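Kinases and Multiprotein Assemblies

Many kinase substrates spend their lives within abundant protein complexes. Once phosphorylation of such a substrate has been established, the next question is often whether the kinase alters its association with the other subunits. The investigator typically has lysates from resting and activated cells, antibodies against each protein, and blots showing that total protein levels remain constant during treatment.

The customary experiment precipitates one subunit and detects another, but this averages over every complex in the cell. The signal drops only by the kinase-bound fraction multiplied by the proportion remodeled, which is often undetectably little. Instead, precipitate the kinase with an antibody recognizing both its states, and compare the partner/substrate ratio between conditions. A decline, with substrate/kinase constant, indicates altered composition in the bound pool, although preferential binding to free substrate looks the same. Reserve subunit baits for questions about the whole population, or for altered complexes that accumulate after release.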